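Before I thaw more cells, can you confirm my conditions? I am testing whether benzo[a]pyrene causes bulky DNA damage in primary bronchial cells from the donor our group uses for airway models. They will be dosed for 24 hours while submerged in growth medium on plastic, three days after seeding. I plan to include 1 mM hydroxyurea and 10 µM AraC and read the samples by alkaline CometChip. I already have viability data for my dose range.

Your conditions are appropriate. Those inhibitor concentrations become a problem after bronchial cells differentiate at the air-liquid interface, when they raise damage in vehicle controls and a fourfold reduction is the sensible starting point. Cells submerged on plastic for three days are undifferentiated monolayers, which tolerate the standard amounts.

Go ahead with 1 mM hydroxyurea and 10 µM AraC throughout the exposure. Run your benzo[a]pyrene series with and without them, score median percent tail DNA, and compare each arm with its corresponding vehicle wells as usual.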